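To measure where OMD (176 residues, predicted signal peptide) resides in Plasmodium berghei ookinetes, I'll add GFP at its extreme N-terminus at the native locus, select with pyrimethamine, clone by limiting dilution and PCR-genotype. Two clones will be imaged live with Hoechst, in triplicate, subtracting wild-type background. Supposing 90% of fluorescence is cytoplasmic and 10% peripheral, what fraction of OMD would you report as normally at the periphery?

You have a predicted signal peptide, and GFP at the extreme N-terminus would sit in front of it. A signal peptide normally emerges first from the ribosome and directs the chain into the ER. With roughly 240 residues of GFP ahead of it, it may be recognised poorly, leaving the fusion in the cytosol. If it is still recognised and cleaved, GFP gets separated from mature OMD, and the fluorescence no longer follows your protein. Either way, mostly cytoplasmic signal is what this construct could give wherever native OMD goes.

So I wouldn't report 10%, or any normal peripheral fraction, from those images. It isn't even a lower bound, because that rim could be GFP stranded on a membrane or simply cytoplasmic signal falling within your peripheral region. Native OMD might be mostly in micronemes, at the surface or released.

I also wonder about putting a 27 kDa tag on a protein of roughly 20 kDa. That could impair function, but many small proteins tolerate GFP, and size alone wouldn't make me reject the result. Here it is the position that undermines the measurement. Both clones and all three replicates would share the same targeting fault, and neither correct PCR genotyping nor background subtraction would expose it.

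I'd rebuild with GFP just after the predicted cleavage site, leaving a few native residues and a linker, or at the C-terminus if there is no anchoring or retention signal there. Then I'd check by immunoblot that the fusion is intact, confirm that the ookinetes glide normally, and compare the pattern with an OMD antibody or a small epitope tag. With that line validated, you could measure the peripheral share of cell-associated OMD.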